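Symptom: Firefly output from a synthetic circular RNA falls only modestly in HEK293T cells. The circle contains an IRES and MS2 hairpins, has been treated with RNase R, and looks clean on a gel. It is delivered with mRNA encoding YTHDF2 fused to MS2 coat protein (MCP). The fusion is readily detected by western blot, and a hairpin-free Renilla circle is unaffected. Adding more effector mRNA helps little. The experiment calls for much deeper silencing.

Likely cause: The effector is weak. A known role in circle decay does not guarantee strong tethered repression.

Remedy: Replace YTHDF2 with CNOT7 or DCP1A, testing each separately. These deadenylation and decapping factors are easily dismissed because circles have no ends, yet either can lower output roughly tenfold or more. They may recruit other machinery, but that is unproven. Do not substitute DCP2 for DCP1A, since partners in one complex can behave very differently.

Deliver each MCP fusion as capped, tailed mRNA. Mix effector, firefly circle and Renilla circle at 6:1:1, using 100 ng per well of a 96-well plate seeded with 20,000 cells the previous day. After 48 hours, divide the firefly/Renilla ratio by the ratio obtained with Flag-MCP. Aim for about 0.1 or below.

Checks: Repression should disappear without hairpins, and raw Renilla should hold steady. Never use inactive CNOT7 as the negative control, because it still represses. Support for synthetic circles comes from one reporter system, so verify the effect with your IRES and hairpin position.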